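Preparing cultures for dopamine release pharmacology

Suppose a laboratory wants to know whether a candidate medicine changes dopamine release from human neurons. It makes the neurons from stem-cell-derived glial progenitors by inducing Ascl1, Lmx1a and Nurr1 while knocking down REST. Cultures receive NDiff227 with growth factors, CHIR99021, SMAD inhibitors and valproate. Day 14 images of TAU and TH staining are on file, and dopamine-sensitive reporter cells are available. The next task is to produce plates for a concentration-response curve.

A flat curve from these plates could be mistaken for an inactive drug when there were too few dopaminergic cells to give a signal. Abundant TAU offers no reassurance, because media that produce similar numbers of neurons can differ by an order of magnitude in TH efficiency.

The culture must therefore be corrected first. Doxycycline is supplied continuously at 2 µg/mL from the day after transduction. On day 3, glial medium gives way to B27/Neurobasal with GDNF, NT-3, LM22A-4 and dibutyryl-cAMP. NDiff227 is abandoned, along with CHIR99021, the SMAD inhibitors and valproate. Although CHIR99021 helps adult fibroblasts, it works against TH conversion in glial progenitors.

Because supporting evidence is narrow, each line should be checked across bases with full, CHIR99021-free and no cocktail, in independent batches. TH is scored on day 14, per well and among TAU-positive cells, with DDC confirming identity and Ki67 and GFAP revealing residual dividing glia. Drug testing begins once potassium reliably evokes release, which can be assessed around day 21. The resulting curve describes immature neurons in a mixed culture.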